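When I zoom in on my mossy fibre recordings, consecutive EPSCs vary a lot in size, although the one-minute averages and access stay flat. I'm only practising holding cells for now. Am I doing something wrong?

No, that is what mossy fibre responses normally look like. Each bouton has many release sites with a low release probability, and you are usually stimulating very few fibres, so the number of vesicles released changes a lot between trials. Severalfold differences and occasional failures are expected. Flat one-minute averages and steady access mean you are holding the cells well.

Keep stimulating at a constant, slow rate, such as once every 10 to 20 seconds, because these synapses facilitate strongly when you speed up. A good practice target is 30 to 40 minutes with a steady holding current and less than a 20% change in access.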